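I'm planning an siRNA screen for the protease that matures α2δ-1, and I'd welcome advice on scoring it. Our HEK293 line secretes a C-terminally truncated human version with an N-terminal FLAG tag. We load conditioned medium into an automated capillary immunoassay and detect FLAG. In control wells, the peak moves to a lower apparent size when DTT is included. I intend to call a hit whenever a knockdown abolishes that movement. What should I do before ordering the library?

First establish that your control cells cleave the reporter at all. Secreted, truncated α2δ-1 is probably mostly one chain, and that chain can run about 20 kDa lower on a reducing gel without losing δ. Your instrument also infers size from migration, and FLAG stays on the large species either way. You could be screening against a shift unrelated to proteolysis.

1. Blot control medium, with and without DTT, using a δ antibody, or make a C-terminally tagged reporter. A reduced main band that retains this signal contains uncleaved protein. Include the region around 25 kDa, where released tagged δ appears.
2. Purify some reporter and reduce half with 10 mM DTT overnight at 4 °C. Desalt both halves and compare them by linear MALDI-TOF. Release of δ would remove about 11 kDa plus glycans, whereas a continuous chain barely changes.
3. Resolve any disagreement by repeating the reduction under denaturing conditions.

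If the C-terminus and mass both remain, postpone the order until you have a reporter with demonstrated processing. Membrane-anchored α2δ-1 is a sensible candidate to test.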